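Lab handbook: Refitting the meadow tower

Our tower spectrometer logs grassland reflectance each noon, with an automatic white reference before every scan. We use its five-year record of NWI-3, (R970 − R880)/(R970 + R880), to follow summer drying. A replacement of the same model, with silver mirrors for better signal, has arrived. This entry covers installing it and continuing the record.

1. Log both units' mirrors, gratings and settings. Changed optics can shift NWI-3 despite white referencing, creating a step that resembles ecological change.

2. Before retiring the old unit, run both simultaneously over the same patches, from lush to parched. Match height, field of view, panel and smoothing. This overlap matters most, because too little is known to predict the shift.

3. Chart old minus new against each pair's average, because the shift may vary with wetness.

4. If the chart is level, add the mean difference to new readings. Otherwise, fit old = a + b × new by Deming regression, since both units have error.

5. Test the conversion on withheld patches from another day. Remaining differences should center on zero. Repeatability alone cannot expose bias.

6. Archive the calibration uncertainty, because changes between years must exceed it and sampling uncertainty combined.

7. If no overlap is possible, mark a break in the series, because year and instrument effects cannot be separated across it.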